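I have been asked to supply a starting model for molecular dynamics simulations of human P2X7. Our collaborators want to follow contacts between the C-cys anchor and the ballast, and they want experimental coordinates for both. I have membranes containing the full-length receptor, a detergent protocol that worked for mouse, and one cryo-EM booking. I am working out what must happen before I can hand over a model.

Those coordinates depend on how I extract the protein. Human P2X7 needs more cholesteryl hemisuccinate (CHS) than mouse, so I will solubilize with 40 mM dodecyl maltoside and 17 mM CHS in place of the usual 8 mM. Otherwise, the extracellular and membrane regions could reconstruct well while the anchor and ballast remain too faint to build, leaving my collaborators nothing to simulate there. Since that concentration has only qualitative support, I will check the fraction of complete particles by early 3D classification before promising any coordinates.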